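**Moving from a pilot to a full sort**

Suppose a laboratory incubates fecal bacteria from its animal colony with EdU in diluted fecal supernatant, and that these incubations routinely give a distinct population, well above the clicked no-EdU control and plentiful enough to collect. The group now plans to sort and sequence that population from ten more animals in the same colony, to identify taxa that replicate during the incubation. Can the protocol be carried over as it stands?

The protocol can be kept. Broth is added when supernatant leaves nothing to collect, as happens with healthy C57BL/6 mouse feces, where labeling is essentially absent until the liquid is mixed 1:1 with reduced BHI. This laboratory already has a sortable population that stands clear of the proper control, so there is no missing signal for broth to restore. As in any such sort, enrichment is judged against the whole incubated community, and unlabeled taxa may still be growing. The group should proceed in supernatant alone, retaining its no-EdU controls.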